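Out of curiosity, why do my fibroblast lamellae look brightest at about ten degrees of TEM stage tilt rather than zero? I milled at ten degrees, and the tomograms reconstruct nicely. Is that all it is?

Yes, that's almost certainly all it is. A lamella milled at ten degrees sits at that angle to the grid plane, so tilting the stage by ten degrees in the matching direction brings it perpendicular to the beam. The electrons then take the shortest path through the ice and the image is brightest. The effect is modest, since the path at zero is only about 1.5 percent longer.

It's worth centring your dose-symmetric series on that angle if you don't already, so the earliest, least damaged images are taken through the thinnest view. The sign will flip if a grid is loaded rotated by 180 degrees, so check each grid with low-dose images at plus and minus 30 degrees and offset towards the brighter side.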